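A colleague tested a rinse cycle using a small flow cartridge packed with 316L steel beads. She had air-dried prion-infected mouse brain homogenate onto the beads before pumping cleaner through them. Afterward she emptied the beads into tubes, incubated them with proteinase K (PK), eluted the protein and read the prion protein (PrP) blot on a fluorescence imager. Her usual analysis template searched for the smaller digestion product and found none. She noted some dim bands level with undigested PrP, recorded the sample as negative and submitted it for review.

Withdraw the negative call, and score the experiment by whether PrP persists on infected beads when it disappears from matched uninfected beads. The template assumes the 6–8 kDa reduction seen in homogenate. Whether cleaning happens in a tube or a cartridge, this protein was dried and digested on steel, where resistant PrP can lose intensity without changing position. The dim bands may be the very contamination she was looking for.

The repeat should proceed as follows.

1. Prepare infected and uninfected cartridges with identical coating, drying and washing. Include infected cartridges treated with cleaner, water and sodium hydroxide.
2. Divide the beads from each into portions with and without PK, and do the same for both free homogenates.
3. Begin with 25 µg/mL PK at 37°C for 30 minutes, keeping the beads suspended.
4. Put reducing sample buffer into the digest itself, heat for 10 minutes at 95°C, and load supernatant representing equal amounts of beads. Treat it as infectious.
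5. Use a core antibody, and widen the template to cover both 25–35 and 19–30 kDa.
6. Check that water-treated beads of both types give clear signal without PK, that infected homogenate shifts, and that PK eliminates signal from uninfected beads and homogenate. Titrate the enzyme if uninfected beads stay positive, since surviving bands are uninterpretable until those clear.
7. Once the controls pass, report PrP remaining in either region as residual contamination, alongside the water and hydroxide results.

Shielding of cleavage sites by the steel is a possible but unproven explanation, and the pattern has only limited, qualitative support. Her water-treated cartridges will reveal which pattern this system gives. Adding beads to a real-time quaking-induced conversion assay would independently test seeding activity, while only a bioassay could establish that the cycle removes infectivity.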